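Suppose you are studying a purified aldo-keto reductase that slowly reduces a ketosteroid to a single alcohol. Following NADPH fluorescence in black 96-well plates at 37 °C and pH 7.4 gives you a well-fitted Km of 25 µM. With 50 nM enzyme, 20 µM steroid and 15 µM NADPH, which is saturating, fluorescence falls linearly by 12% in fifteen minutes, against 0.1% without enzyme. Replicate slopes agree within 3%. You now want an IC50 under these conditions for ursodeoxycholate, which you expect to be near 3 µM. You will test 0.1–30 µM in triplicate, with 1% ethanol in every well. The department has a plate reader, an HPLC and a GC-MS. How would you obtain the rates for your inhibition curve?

A 12% fall from 15 µM NADPH corresponds to about 1.8 µM consumed, or 9% of the steroid. That is little enough for an initial rate, consistent with the linear trace. The change is 120 times the enzyme-free drift, and slopes agree within 3%. Half inhibition would leave a 6% fall, and even 90% inhibition would leave about twelve times the drift.

NADPH could be disappearing without reducing the steroid. The blank excludes appreciable bleaching or spontaneous decay, although it does not exclude oxidation by the enzyme preparation itself. However, the well-fitted Km shows that the rate depends on steroid, which argues against a large independent drain. The steroid gives one alcohol, so chromatography has no competing products to distinguish.

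Ursodeoxycholate has no ketone to reduce. Its hydroxyl groups could conceivably be oxidized using the NADP+ formed, regenerating NADPH and mimicking inhibition. But NADP+ starts near zero and must compete with a saturating excess of NADPH, so I expect little recycling at pH 7.4. The same argument applies to reoxidation of the product.

The bile acid should neither absorb nor fluoresce appreciably at NADPH wavelengths, and 30 µM is far below the concentration at which micelles would sequester steroid. Binding to 50 nM enzyme cannot meaningfully deplete an inhibitor acting near 3 µM. Ethanol is matched throughout, so it should not distort the relative rates. HPLC or GC-MS would add quenching and sample handling without solving any evident problem.

I would keep using the plate reader, fit each well's fluorescence slope over fifteen minutes, subtract the background and fit the IC50 to rates normalized to the ethanol-only control. As the one added check, I would include steroid-free wells containing enzyme and NADPH, with and without 30 µM ursodeoxycholate, since a small background matters most at the bottom of the curve. I am confident this will give a sound IC50 at 20 µM steroid.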